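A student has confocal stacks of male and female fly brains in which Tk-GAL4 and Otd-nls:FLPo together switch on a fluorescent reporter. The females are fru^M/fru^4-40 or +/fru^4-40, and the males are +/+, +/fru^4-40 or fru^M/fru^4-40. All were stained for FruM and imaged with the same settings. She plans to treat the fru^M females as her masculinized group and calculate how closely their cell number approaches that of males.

The usual calculation takes fru^M females as fully transformed at fru, which can understate the gene's effect when their other allele is wild type. To see whether that matters here, follow how a count arises.

A cell is scored only if it is both specified and labeled, so the expected count is the number specified multiplied by the fraction detected. The number specified depends on both fru alleles. One fru^M copy gives a partial Tk-GAL4 set over wild type and a full set over fru^4-40. Labeling can also intrude on specification if it uses the hypomorphic fru^FLP.

Her experimental females already carry the deficiency, and her recombinase lies outside fru. Neither complication is present, so her plan stands.

She should count per hemibrain, noting faint cells, and average the two sides of each fly. With comparable detection, the male mean minus the masculinized female mean estimates any remaining deficit. ANOVA with Tukey's test across the five genotypes supplies confidence intervals. A narrow interval around zero, with the cells absent from control females, supports FruM being sufficient for male cell number.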